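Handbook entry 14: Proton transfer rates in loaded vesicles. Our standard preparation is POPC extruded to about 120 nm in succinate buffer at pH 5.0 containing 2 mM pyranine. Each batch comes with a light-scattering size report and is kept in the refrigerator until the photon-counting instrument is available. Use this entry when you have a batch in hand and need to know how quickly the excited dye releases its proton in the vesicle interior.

1. Gel-filter immediately before measuring. Outside dye otherwise dominates the signal and makes the interior look like bulk water.
2. Excite at 400 nm and collect at 450 nm to follow the protonated form. Record the instrument response, since it broadens the fast decay.
3. Fit the initial decay by reconvolution, starting at 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹. Fixing the bulk value of 9 ns⁻¹ can put you nearly twofold too high. The interior is wide, but its dye faces a large excess of lipid and probably interacts with it.
4. Run free dye and an unfiltered aliquot at identical buffer and pH. Both should be faster than the filtered sample. If all three agree, look first for leakage or poor separation.
5. Report an effective rate, because free and associated dye may both contribute. The starting value has little evidence behind it and binding is inferred, so remeasure for each formulation and test association by anisotropy.
6. Switch to a lipid-tethered probe for surface questions. Trapped dye can stay unchanged while interfacial transfer changes.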